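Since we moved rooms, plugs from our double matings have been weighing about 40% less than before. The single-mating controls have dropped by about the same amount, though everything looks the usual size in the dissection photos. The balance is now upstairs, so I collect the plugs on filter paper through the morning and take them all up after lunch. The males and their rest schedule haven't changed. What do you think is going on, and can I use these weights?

The plugs are most likely drying out before you weigh them. They are small and wet, and a morning on filter paper removes water by both wicking and evaporation. That fits the equal drop in the controls and the normal size at dissection.

To confirm it, take a few fresh plugs upstairs in closed tubes, weigh them immediately, then leave them on filter paper and reweigh after your usual delay. Take a check weight of similar mass too, since the balance may need levelling and recalibrating after the move.

From now on, blot each plug briefly and put it straight into a small, individually preweighed tube with a tight cap. Weigh it closed and subtract the tube. If you keep tubes on ice, let them reach room temperature and wipe them first, because condensation adds weight.

Don't pool the affected weights with the old ones or apply a blanket correction, as smaller plugs and those collected earlier will have lost proportionally more. Comparisons within the new batch are rough at best, and only fair if collection times were balanced across treatments. If you kept the plugs, dry them to constant mass at about 60 °C and compare dry weights, including any stored from before the move. Otherwise, plug area from the photos is your best fallback, provided they include a scale.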